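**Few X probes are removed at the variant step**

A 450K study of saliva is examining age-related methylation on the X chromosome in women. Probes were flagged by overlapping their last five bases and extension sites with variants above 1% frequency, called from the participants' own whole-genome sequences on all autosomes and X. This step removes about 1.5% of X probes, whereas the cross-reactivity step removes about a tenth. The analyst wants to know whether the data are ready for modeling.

**What to consider.** A small X loss signals trouble when a borrowed list never covered that chromosome. The Chen 2013 polymorphic list is the familiar case: it removes no X or Y probes, despite the accompanying cross-reactive list removing both. Array-wide totals conceal this. The remedy there is to count entries for each chromosome and adopt a recent annotation that includes X.

**Diagnosis.** That cause is absent here. The variants were called in these participants with X included, and X probes were actually removed. A loss of 1.5% also fits the roughly 150–180 probes expected on the 450K at this frequency cutoff. Cross-reactivity ordinarily flags far more, around 800–1,300 X probes, so the difference between the steps is normal.

**Action.** Accept the filtering. There is no need to add another list or lower the threshold to increase the loss. Finish the routine detection and bead-count checks, document the variant call set, cutoff and removals by chromosome, and proceed with the age analysis.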